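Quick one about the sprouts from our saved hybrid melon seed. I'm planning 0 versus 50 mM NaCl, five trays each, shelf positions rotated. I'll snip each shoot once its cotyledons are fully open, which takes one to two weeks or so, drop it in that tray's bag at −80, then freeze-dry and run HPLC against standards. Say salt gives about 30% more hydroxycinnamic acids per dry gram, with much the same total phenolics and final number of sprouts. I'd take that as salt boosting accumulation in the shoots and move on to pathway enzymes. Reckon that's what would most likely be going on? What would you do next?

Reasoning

Seed saved from a hybrid will segregate, so salt could select which genotypes come up, but similar final sprout numbers make that a small worry. Rotation handles shelf effects, and freeze-drying removes differences in water content. A simple concentration effect from less dry matter should also lift total phenolics, which you aren't supposing happens.

The harvest rule bothers me more. Salt at 50 mM can slow melon emergence and cotyledon opening without reducing the final count. Your salted shoots would then go into the bag later, perhaps by days, so they would match the controls in appearance while being older and possibly having spent longer in the light. During that period seedlings are using up reserves, greening and building cell walls, and their phenolic composition can shift considerably. A 30% rise in one class with a flat total could come from that alone. Pooling each tray in one bag then erases the dates you would need to tell.

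So I'd expect salt to delay harvest, and I think that is at least as plausible an explanation as a direct boost, though I can't say how much of the 30% it would account for. Enzyme assays wouldn't settle it, because activities such as PAL also change with seedling age.

I'd hold off on the enzymes and run a short time course, sampling both treatments on the same three or four days across the opening window. Record emergence and opening dates, bag each day separately, and express the acids per shoot as well as per gram. If the difference disappears at equal age, timing is the likely explanation. If salted shoots stay higher at both equal age and equal stage, move on to the pathway.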